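A neuroscientist who grafts fluorescent human cells into a mouse brain naturally expects their descendants to glow. Yet some switch off the label as they become neurons, and recordings that skip them may understate the graft's maturity. Human-specific antibodies reveal them, because a cell can lack its label and keep its identity.

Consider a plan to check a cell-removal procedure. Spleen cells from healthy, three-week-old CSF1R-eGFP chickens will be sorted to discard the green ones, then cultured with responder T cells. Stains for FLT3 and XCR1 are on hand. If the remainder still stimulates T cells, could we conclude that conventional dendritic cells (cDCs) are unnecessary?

Once again, darkness is being read as absence. Unlit cDCs, like unlit neurons, would stay in place unnoticed, and any work they did would be credited to other cells.

The conclusion would be unsafe. For reasons unknown, about one in five splenic cDCs in these birds has little or no eGFP, while bearing as much surface CSF1R as its green counterparts. Define the cells to remove by plotting FLT3 against XCR1 on all live single cells and taking the whole FLT3-high, XCR1-positive cluster. Count leftover cDCs the same way before culturing, and use green fluorescence only to describe cells already identified.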